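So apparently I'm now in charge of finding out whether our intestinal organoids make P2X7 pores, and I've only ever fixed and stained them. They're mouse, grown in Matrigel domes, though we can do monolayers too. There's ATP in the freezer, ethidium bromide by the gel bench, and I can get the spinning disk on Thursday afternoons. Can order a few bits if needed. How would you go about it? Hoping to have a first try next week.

I'd image dye uptake live in monolayers on thinly coated glass, since domes slow access and trap brightly staining dead cells. Use subconfluent patches so ATP reaches basolateral receptors.

Order A-740003 and TO-PRO-3, since ethidium can enter cells that exclude this larger dye. Prepare 100 mM ATP, neutralized to pH 7.4. For each dye, run duplicate wells of buffer, ATP, and ATP plus 10 µM A-740003 (preincubated for 30 minutes).

Use 5 µM ethidium or 1 µM TO-PRO-3 in magnesium-free HEPES saline with 0.5 mM calcium at 37 °C. Image every 30 seconds (561 nm laser for ethidium, 640 nm for TO-PRO-3), recording five minutes of baseline, then 30 minutes with 3 mM ATP. Set exposure beforehand on spare wells lysed with 0.1% Triton.

Compare onset times too. Nuclear brightening with both dyes that the antagonist prevents supports P2X7 large pores, while ethidium alone shows only ethidium permeability. If either dye stays out, try 300 µM BzATP, with J774 macrophages as a positive control.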